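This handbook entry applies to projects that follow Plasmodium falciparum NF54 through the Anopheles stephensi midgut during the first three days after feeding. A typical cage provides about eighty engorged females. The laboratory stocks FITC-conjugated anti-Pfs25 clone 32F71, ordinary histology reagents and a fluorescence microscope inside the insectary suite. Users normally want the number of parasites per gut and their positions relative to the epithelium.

1. Keep paraformaldehyde away from samples meant for 32F71. It apparently abolishes binding to ookinetes, so heavily infected guts can look empty.
2. Test any proposed fixation against unfixed staining on a split, known infected batch. Include uninfected controls, but remember that they cannot reveal lost signal.
3. For bloodmeal stages, air-dry homogenate on coated slides and fix in ice-cold acetone for two minutes. This preserves binding but sacrifices position.
4. For invading ookinetes, section blood-filled guts taken at 28–32 hours into complete, oriented 2 µm series. Read with Giemsa at 400–1000×, which needs no antibody. Score compartments separately, and track parasites between sections to avoid double counting.
5. For early oocysts, stain intact, unfixed guts at 56–62 hours in PBS, omitting detergent because Pfs25 is exposed. Titrate the antibody, initially using 30 minutes at room temperature. Wash, orient and promptly image the green-rimmed basal bodies within containment.
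6. Reserve mosquitoes for day 10 counts, because abundant oocysts after blank early samples expose failed detection.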